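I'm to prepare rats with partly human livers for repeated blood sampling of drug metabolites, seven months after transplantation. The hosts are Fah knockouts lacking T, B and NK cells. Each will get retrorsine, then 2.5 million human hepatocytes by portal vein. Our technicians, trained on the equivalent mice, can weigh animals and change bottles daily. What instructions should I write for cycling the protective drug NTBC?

Rejection is everyone's first worry, but these hosts lack the lymphocytes that would chiefly drive it. I am more concerned that all our working knowledge comes from a different kind of subject. Rules of thumb absorb the rates and capacities of their original cases, then go on predicting them elsewhere. I remember this from gene delivery, where a dose of BaEV-coated vector measured on ordinary human cells mostly reflects their best receptor. It greatly overpredicts entry into cells that have only the alternative.

Our equivalent of that dose would be the habit of restoring NTBC once weight falls. It probably depends on the mouse's ability to last a month or two unprotected. A rat has about ten days, so we would tend to intervene late, and might have nobody left to sample.

My instructions will say that weight cannot be trusted to reveal liver injury in these rats, and that dates govern the bottles. Partial dosing doesn't remove that need, since rats left on 0.2 mg/L live only about three weeks. We'll maintain them on 5 mg/L until a week before transplantation, then repeat 7 days at 0.2 mg/L and 4 days at 5 mg/L to the end. Nine-day phases kill about half, and with so narrow a margin I'll first check survival, liver enzymes and fibrosis in a small untransplanted group. Staff may bring rescue forward for weight loss or illness, but may never put it back.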